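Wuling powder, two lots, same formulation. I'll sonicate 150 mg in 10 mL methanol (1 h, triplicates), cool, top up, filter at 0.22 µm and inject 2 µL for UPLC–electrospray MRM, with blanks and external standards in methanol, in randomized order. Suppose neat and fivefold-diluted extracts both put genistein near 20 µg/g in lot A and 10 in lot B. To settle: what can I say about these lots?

The reported contents correspond to about 300 and 150 ng/mL in the neat extracts. Unlike the standards, these contain co-extracted material that could alter ionisation, and a shared formulation does not guarantee that this cancels between lots. To create the whole difference, however, the response in B would have to be half that in A. Suppression that strong should ease appreciably on fivefold dilution and raise the back-calculated content. Agreement at both dilutions in both lots makes it an unlikely explanation.

The standards also bypass extraction and filtration, and dilution cannot reveal losses at those steps. Genistein is reasonably stable and far below its solubility limit here, methanol discourages adsorption to filters, and cooling and topping up correct for evaporation. Some may remain in the powder, lowering the absolute values, but a twofold recovery difference between similar powders after an hour in excess solvent is improbable.

Finally, the extracts may contain compounds that mimic genistein, such as its isomer apigenin or genistin fragmenting in the source. These would have to co-elute and supply much of the signal. The glucoside normally elutes well earlier, and routine matching of retention time and ion ratios addresses the isomer.

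Lot A therefore contains about twice as much methanol-extractable free genistein as lot B, roughly 20 versus 10 µg/g, with no sign of substantial ionisation bias. The lots differ in this marker, although that alone does not establish the cause, a difference in efficacy, or that either fails a specification.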